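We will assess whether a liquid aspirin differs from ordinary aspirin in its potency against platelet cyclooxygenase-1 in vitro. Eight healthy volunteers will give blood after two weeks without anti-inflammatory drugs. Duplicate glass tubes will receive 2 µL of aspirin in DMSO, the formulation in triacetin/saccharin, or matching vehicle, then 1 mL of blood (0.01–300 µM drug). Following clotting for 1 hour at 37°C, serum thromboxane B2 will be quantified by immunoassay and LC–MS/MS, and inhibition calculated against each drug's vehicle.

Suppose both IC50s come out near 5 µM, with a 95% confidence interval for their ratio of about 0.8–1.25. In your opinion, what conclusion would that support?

If this apparent equivalence were wrong, where would I look? I'd start with the solvents, since DMSO can dampen platelet responses and triacetin/saccharin need not behave identically. But each is only 0.2% of the blood volume, and clotting provides a strong thrombin stimulus. Any simple shift in thromboxane output is also divided out by the matching vehicle, and would show in the raw vehicle values.

What those controls cannot see is a solvent changing aspirin's delivery or survival. Aspirin acetylates the enzyme while clotting gets under way, so slower mixing from triacetin, or hydrolysis in a stock, could shift the IC50. Agreement between immunoassay and LC–MS/MS wouldn't expose that. However, 2 µL of triacetin is well within its solubility in 1 mL of aqueous fluid, both drugs are already dissolved, and fresh, dry stocks should be stable. To conceal a meaningful difference, such an effect would have to be substantial and almost exactly offset it. That seems unlikely when the active molecule is the same and about 5 µM is plausible for this assay.

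I would conclude that the liquid formulation and ordinary dissolved aspirin have essentially the same potency against platelet cyclooxygenase-1 under these conditions, with differences beyond about 20% lower or 25% higher IC50 unsupported by the data. A formal equivalence claim depends on the prespecified margin and exact interval. The result does not establish equal absorption, onset or gastric tolerability after oral dosing.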